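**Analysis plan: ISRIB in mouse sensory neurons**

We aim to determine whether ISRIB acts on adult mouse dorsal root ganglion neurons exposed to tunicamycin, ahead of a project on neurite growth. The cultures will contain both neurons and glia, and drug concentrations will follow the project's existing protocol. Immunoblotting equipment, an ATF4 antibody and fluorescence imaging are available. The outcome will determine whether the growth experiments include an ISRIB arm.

The customary first move would be to blot whole cultures for ATF4 and look for a weaker band with ISRIB. That blot would mix neurons with glia. More seriously, even a purely neuronal ATF4 measurement can overlook an active drug. In cultured embryonic rat cortical neurons under 100 nM thapsigargin, 500 nM ISRIB restores part of the lost protein synthesis although ATF4 stays almost fully induced. Laboratories do not all find the same thing, and the pattern is not established for sensory neurons or tunicamycin. We will therefore test both outputs in our own cells.

1. Each preparation will supply three conditions: vehicle, tunicamycin, and tunicamycin with ISRIB. Each condition will have separate sister wells for translation and ATF4.

2. Translation wells, the essential addition, will be treated for five hours and then labeled for 30 minutes with 50 µM homopropargylglycine in methionine-free medium. We will fix them, detect the label by click chemistry, and measure fluorescence in individual neurons.

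3. ATF4 wells will be fixed at six hours and co-stained for MAP2. We will quantify ATF4 within neuronal nuclei.

4. For each preparation, both measurements will be expressed relative to vehicle. We will first confirm that tunicamycin lowers synthesis and raises ATF4, so that there is a response for ISRIB to counteract.

5. We will then compare the stressed wells with and without ISRIB, reporting the change in each output separately, with its uncertainty. A full return to baseline will not be required.

6. Higher translation with lower ATF4 will mean that both readouts detect the drug. Higher translation with persistent ATF4 will mean that ATF4 misses its activity in these cultures. If neither moves, we will report that no activity was detected under these conditions.

The neurite project will include an ISRIB arm if neuronal translation recovers, in whole or in part.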